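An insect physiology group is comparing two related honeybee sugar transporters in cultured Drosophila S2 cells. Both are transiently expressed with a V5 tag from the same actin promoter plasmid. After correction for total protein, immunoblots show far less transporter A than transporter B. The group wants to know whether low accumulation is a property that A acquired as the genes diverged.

Write the loading-corrected signal for protein p in vector v as

S(p,v) = I(p) × V(v) × C(p,v).

Here I is the protein's own contribution, V is general vector strength, and C describes how that particular coding sequence fares in that vector. Dividing within one vector gives

R(v) = [I(A)/I(B)] × [C(A,v)/C(B,v)].

Sharing a plasmid removes V but leaves the C ratio, which could explain the entire gap. Replication cannot separate it from the I ratio. A second vector exposes it, because I cancels from R(1)/R(2), leaving only C terms.

The group should therefore put both genes into another insect vector with a different 5′ untranslated region, conserving tags and start codon contexts. They should blot all four combinations in parallel, from at least two plasmid preparations each, and confirm linearity by dilution.

If log R(1) − log R(2) consistently departs from zero, relative expression depends on the backbone. If R(2) nears one, A is not inherently scarce. An unchanged gap supports an intrinsic cause without proving it. Evidence for such interactions is limited, so their importance in S2 cells must be tested this way.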